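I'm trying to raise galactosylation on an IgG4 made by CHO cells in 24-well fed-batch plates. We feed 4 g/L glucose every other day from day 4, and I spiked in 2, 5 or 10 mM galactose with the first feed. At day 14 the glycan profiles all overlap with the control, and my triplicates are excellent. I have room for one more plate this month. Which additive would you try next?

Calling galactose ineffective now could discard a working additive. It can do little over full glucose yet act when it supplies much of the feed.

Use your plate to retest it. At every feed, give 0, 0.4, 0.8, 1.7 or 3.3 g/L galactose, with glucose making up the remainder of your 4 g/L. Reduce the share if glucose runs out, and keep the smallest that works at acceptable titer.

Reports conflict, and dose or timing may explain the benefit, so also check those same galactose feeds with glucose left uncut.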